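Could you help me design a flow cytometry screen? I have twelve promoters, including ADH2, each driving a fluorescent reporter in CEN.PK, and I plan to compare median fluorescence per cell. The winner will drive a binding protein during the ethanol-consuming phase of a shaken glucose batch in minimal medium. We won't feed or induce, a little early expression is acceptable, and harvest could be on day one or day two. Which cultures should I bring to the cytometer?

Most people would bring mid-log cultures grown on ethanol, reasoning that this matches the late carbon source. That can select the wrong promoter. In CEN.PK in minimal medium, ADH2 is strong on fresh ethanol but roughly 30-fold weaker when cells consume their own ethanol after glucose. Reading cells individually does nothing to remove that difference.

Bring samples from the glucose batch itself, using your production medium and flasks. Make sure SSA1 and HXT7 are in the panel, and include reporter-free cells. Sample during glucose growth, around depletion, and at 24 and 48 hours. Measure glucose and ethanol in the supernatants to locate the shift. Dilute just before reading, keep the instrument settings fixed, gate single cells and subtract the matching control's median.

Rank the promoters separately at each harvest time. Expect SSA1 to show some expression on glucose and peak near 48 hours, and HXT7 to peak modestly near 24. The earlier peak need not give more protein, so test both for day one. For day two, start with SSA1 and confirm with your binding protein.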